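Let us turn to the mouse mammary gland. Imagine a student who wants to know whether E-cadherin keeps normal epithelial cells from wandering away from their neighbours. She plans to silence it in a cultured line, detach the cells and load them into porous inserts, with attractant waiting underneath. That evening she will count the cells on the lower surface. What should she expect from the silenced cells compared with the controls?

Most of you will predict that more silenced cells cross. They may, but she could also get a tie even if E-cadherin does restrain them. We know this happens with NECTIN1 in starved A375 human melanoma cells. Controls migrate less than knockouts after settling densely, yet seed them thinly or start the gradient at once and the gap largely disappears, probably for lack of adherens junctions.

Whether mammary cells do likewise is something she must check. She should load both populations densely and compare an immediate start with a delayed one, matching total starvation. The melanoma recipe is her starting point: 40,000 cells per 6.5 mm insert, then 12 hours without serum, IGF1 or insulin. Extra inserts let her check viability, stain junctions and subtract cells that crossed before transfer.

Now watch the absolute control count. If it falls with settling and a gap opens, her first design was concealing the effect. She should run both versions, and accept a tie in both only with measurable migration and visible junctions in the controls.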